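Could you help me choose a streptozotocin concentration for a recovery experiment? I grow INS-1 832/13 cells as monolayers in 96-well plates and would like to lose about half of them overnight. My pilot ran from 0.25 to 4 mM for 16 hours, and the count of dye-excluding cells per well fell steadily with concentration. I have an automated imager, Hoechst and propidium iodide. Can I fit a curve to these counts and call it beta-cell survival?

Yes, an ordinary dose-response curve will do the job.

A total count misleads when the culture holds several cell types. In intact mouse islets, streptozotocin is selective over only a narrow range, and a modest increase kills the non-beta cells too. There you would need to measure each population separately. INS-1 832/13 is a clonal beta-cell line, so every cell you count is the type you are asking about, and you need no lineage marker.

1. Seed the wells evenly, at a density that leaves vehicle wells below confluence at the endpoint. Fill the outer wells with buffer to limit evaporation.
2. Choose about eight concentrations that bracket the midpoint of your pilot. Give each concentration and the vehicle at least three wells.
3. Dissolve the streptozotocin immediately before use, because it degrades in solution. Match the vehicle volume in all wells and treat for 16 hours.
4. Add Hoechst and propidium iodide without washing. Include a detergent-treated well to set the threshold for dead cells.
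5. Image the same area in every well and count Hoechst-positive nuclei that exclude propidium iodide.
6. Calculate relative viable count as the living count in a treated well divided by the mean living count in vehicle wells on that plate.
7. Fit a four-parameter logistic curve against log concentration, and read off the concentration at which the relative count is 0.5.
8. Repeat on at least three separate passages and report the spread. Confirm the chosen concentration once before starting the recovery experiment.

Because these cells divide, a lower count can reflect slowed growth as well as death, so report the propidium iodide-positive fraction alongside it. Describe the result as viable cell number in this beta-cell line after 16 hours, and use the concentration from your own curve.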